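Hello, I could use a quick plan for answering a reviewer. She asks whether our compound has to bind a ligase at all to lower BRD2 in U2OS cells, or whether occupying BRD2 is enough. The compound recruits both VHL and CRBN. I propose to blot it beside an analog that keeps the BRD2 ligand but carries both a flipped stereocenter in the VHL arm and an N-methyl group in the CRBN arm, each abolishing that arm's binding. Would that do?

It would. Trouble arises when you disable one arm to size that ligase's share, because the other arm keeps working. In HEK293 cells, for example, disabling the VHL arm of the two-ligase degrader AB3067 improves potency, although VHL contributes greatly.

Your analog has neither arm active, so no remaining ligase can mask the loss, and your question is simply yes or no. Run vehicle, compound and analog at matched doses and times, then normalize BRD2 to a loading control. If only the active compound lowers BRD2, tell the reviewer that degradation requires ligase binding.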